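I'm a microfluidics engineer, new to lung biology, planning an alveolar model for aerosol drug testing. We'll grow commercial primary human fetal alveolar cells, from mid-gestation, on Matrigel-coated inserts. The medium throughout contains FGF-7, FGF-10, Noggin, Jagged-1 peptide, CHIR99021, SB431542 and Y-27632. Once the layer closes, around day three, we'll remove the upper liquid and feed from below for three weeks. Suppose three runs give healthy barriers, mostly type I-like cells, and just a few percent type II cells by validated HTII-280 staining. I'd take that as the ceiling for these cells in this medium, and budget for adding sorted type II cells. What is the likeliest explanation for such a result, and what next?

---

Three matching runs would show that the outcome is reproducible, but all three share one culture history, so they can't establish a ceiling. The staining is validated and the barriers are healthy, which makes a detection failure or general toxicity unlikely.

Could the cells simply be unable to make more type II cells? Mid-gestation distal lung is immature, but its progenitors can produce both alveolar lineages. The medium also leans toward type II identity, with Wnt activation, FGF-7 and FGF-10, and inhibition of BMP and TGF-beta signalling. It lacks the dexamethasone and cyclic AMP often used for maturation, which could limit the yield, but that explains immature cells better than a layer that has become mostly type I-like.

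So I look at the physical conditions. Spreading on a stiff, flat support favors type I identity, and that probably contributes. Then there is the air exposure on day three. It sounds like the natural setting for alveolar cells, yet these cells were developing in a fluid-filled lung at low oxygen. Removing the upper liquid abruptly increases oxygen delivery, introduces surface tension and takes away their apical supply of growth factors, probably before type II identity is established. That could push them toward type I cells for the following three weeks. Sorted type II cells added to the same environment might drift the same way.

My leading explanation is that early, sustained air exposure steers the cells away from type II fate. I hold that with moderate confidence, since the flat support is a real alternative, but I'm much surer that a ceiling hasn't been shown.

Before budgeting for sorted cells, I would split one lot between the current protocol and inserts kept submerged in the identical medium, then compare HTII-280 counts and barrier resistance at the same endpoint. If submersion raises the type II fraction, as I expect, I'd grow the model submerged and introduce air only shortly before aerosol dosing.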